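Within minutes of reaching cultured neurons, 50 µM S0859 can silence their GABA-A receptors. The drug is applied for a different purpose, to inhibit bicarbonate transporters. Since both proteins can influence firing, a change caused by the receptors is easily put down to the transporters.

Something similar happens when T-type calcium channels are blocked in dendrites. The local voltage spike shrinks too, which probably reduces entry through other channels and inflates the apparent T-type share. In each case, the treatment removes more of the signal's sources than its label admits.

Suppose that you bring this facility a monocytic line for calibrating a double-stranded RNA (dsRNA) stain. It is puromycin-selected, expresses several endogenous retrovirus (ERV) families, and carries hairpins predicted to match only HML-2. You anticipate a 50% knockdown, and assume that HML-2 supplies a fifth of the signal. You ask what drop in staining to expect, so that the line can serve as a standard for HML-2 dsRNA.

The arithmetic gives 10%, but only if every other source of a pooled signal stays fixed, and connected sources often move together. Here the hairpins correspond to the drug, and the other ERV families to the bystander receptors or channels. The stain detects dsRNA from any of them, so the drop may exceed 10%, and your standard would count the excess as HML-2. Unlike a drug's side action, this might survive a change of reagent, because it possibly arises from reduced interferon or NF-κB drive on ERV promoters.

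HML-2 knockdown can lower distant families despite a clean sequence search. The evidence comes from one line, so we cannot predict the size in yours. Before booking, run RT-qPCR on about five other expressed families, starting with HERV9NC, HERV4 and HERVK3 if you lack expression data. Use primers that cannot amplify HML-2, and include no-reverse-transcriptase controls. If any family falls, immunoprecipitate dsRNA, quantify each affected family relative to input, and label the line as reduced in several ERV families.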